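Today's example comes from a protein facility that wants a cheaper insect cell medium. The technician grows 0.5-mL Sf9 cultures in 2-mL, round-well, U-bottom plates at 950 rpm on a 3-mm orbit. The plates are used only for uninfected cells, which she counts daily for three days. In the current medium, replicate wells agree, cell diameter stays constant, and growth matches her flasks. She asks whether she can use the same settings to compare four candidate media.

She can, and I want you to see why. Shaking in these plates becomes a problem when the cells are harder to suspend than healthy Sf9. That means Hi5 cells, or Sf9 that have swollen after baculovirus infection. Sinking speed goes with diameter squared, so a cell that is a quarter wider falls about 1.6 times as fast. Those cultures need about 1,200 rpm on this orbit, even when you are only amplifying virus.

Now look at what goes into her wells. She has uninfected Sf9 from the first day to the last. The cells on which she checked the speed are the very cells she will be measuring, so 950 rpm can stay.

She should adapt the cells to each medium, seed replicate wells at equal density, and include the current medium as her reference. She covers the plate with a breathable seal and incubates it at 27 °C and about 70% humidity. Then she compares viability and doubling time, and confirms her favorite in a flask.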